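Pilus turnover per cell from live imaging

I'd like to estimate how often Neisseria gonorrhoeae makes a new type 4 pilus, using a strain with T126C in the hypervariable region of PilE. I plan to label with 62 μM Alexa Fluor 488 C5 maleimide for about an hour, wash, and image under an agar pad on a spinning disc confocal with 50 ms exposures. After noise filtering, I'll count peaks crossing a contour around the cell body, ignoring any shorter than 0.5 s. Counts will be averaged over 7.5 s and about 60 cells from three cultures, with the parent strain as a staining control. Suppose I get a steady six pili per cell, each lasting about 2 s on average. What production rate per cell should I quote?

Quote about 3 new pili per cell per second, or roughly 180 per minute, for pili that cross your contour and last at least 0.5 s.

At steady state, the mean number present equals the production rate multiplied by the mean lifetime. Six pili divided by 2 s therefore gives 3 per second. This corresponds to about 22 new pili per cell in a 7.5 s recording, or some 1,350 events across 60 cells, so counting noise will be small. Calculate the rate for each of the three cultures and use their spread for the uncertainty.

Could the labelling or the bright cell body be hiding much of the production? The dye would have to obstruct assembly, but it is only about 0.7 kDa on a pilin of roughly 18 kDa, attached in an exposed region that naturally tolerates extensive variation. The packing of the fibre depends mainly on the conserved N-terminal helices. Six pili turning over every couple of seconds is also the behaviour of a very active assembly system, which makes serious hindrance unlikely.

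As for visibility, a pilus contains roughly a thousand subunits per micrometre, so even partial labelling puts tens of fluorophores in each resolvable segment. Those subunits come from a shared membrane pool, so pili on the same cell should be similarly bright, with no reason to expect a large, dim population. Confocal sectioning and counting outside the cell body further limit the glare. If a pilus is picked up slightly late or lost slightly early, the mean count and measured lifetime fall in the same proportion, leaving their ratio unchanged. What you do omit are very short or brief extensions, which your stated definition already covers.

A suitable wording is: “Cells under agar produced approximately 180 detectable pili per minute, with a mean visible lifetime of 2 s.”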